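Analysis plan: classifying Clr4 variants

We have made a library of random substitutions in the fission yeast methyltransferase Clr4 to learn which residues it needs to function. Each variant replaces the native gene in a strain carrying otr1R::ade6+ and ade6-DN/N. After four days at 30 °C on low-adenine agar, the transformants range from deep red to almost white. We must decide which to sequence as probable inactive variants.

These colors arise because cells short of Ade6 accumulate a red pigment, which fades as the reporter is expressed. How far it fades when heterochromatin is lost depends on the endogenous ade6 allele. A clr4∆ strain is almost white with ade6-m210 but stays pink with our deletion allele, so selecting the palest transformants would miss inactive variants.

We will replate transformants alongside the parent and an ade6-DN/N clr4∆ strain, and sequence those whose pink matches clr4∆. Laboratories report mixed results on these shades, so we will first verify that our two controls are distinguishable.

Near-white clones will be recorded separately and will not be scored as stronger alleles. They may carry a second mutation affecting chaperones or transcription, or may be unable to make pigment. Reporter RT-qPCR will show whether they are desilenced at all.

We will call a variant inactive only if H3K9me2 ChIP, normalized to act1, falls to background at both dg and tlh. Color will serve only to choose clones for that test.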